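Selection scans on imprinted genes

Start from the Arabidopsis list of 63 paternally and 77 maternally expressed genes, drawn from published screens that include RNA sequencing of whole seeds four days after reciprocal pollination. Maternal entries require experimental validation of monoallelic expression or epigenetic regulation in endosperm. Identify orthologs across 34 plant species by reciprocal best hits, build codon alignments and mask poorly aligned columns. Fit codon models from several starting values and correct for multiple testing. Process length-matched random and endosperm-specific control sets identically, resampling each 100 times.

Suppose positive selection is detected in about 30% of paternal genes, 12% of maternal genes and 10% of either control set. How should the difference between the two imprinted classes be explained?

If the contrast were false despite well-behaved controls, the likeliest hidden step would be the original gene classification, which resampling never tests. Whole seeds contain maternal seed coat, whose transcripts can mimic maternal imprinting. Such false entries would pull the maternal rate towards background while sparing the paternal list.

The dilution would have to be severe, however. If true maternal genes were selected at 30% and contaminants at 10%, an overall 12% would require about 90% of the list to be false, or roughly half with a generous allowance for sampling error. Since maternal entries need validation in endosperm, a few mistakes are plausible, but that many are unlikely.

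Hidden paralogs or misalignment could also inflate the paternal rate. They would need to create about a dozen extra positives in that class alone, despite identical masking and filtering. Nothing given suggests such a bias.

The difference is therefore best read as real: paternally expressed genes are enriched for positive selection, at about 19 of 63, while maternal genes, at about 9 of 77, resemble background. Endosperm expression alone does not explain it. Conflict over seed provisioning acting more strongly on paternally expressed proteins is a reasonable hypothesis, although the scan establishes neither that cause nor that the genes were imprinted in the lineages where selection occurred.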